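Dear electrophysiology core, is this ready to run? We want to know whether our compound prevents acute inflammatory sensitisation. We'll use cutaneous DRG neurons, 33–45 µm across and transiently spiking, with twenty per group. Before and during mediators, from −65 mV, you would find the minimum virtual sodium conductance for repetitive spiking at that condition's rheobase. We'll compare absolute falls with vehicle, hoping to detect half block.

Any prevention experiment depends on the controls moving, and they can't move much if they begin near their final value. Small nociceptors have that drawback. They sit so close to repetitive spiking that mediators lower this threshold by only 10–30%, leaving a drug little to prevent.

Yours are all above 30 µm, where the threshold starts higher and falls by roughly 45–65%. Twenty per group is about right for half block of such a shift, so we can proceed as written. We'll find rheobase in each condition and send you the absolute differences, including any cells whose threshold reaches zero.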